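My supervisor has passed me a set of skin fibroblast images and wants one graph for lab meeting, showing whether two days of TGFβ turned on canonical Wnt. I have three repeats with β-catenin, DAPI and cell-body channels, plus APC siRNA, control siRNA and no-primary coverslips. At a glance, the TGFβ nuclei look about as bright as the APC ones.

Above all, I must divide each cell's nuclear mean by its cytoplasmic mean, first subtracting their respective no-primary backgrounds. TGFβ can fill fibroblasts with β-catenin, nuclear and "active" pools included, while Wnt transcription stays quiet, so bright nuclei settle nothing.

I'll graph that ratio against matched controls for each repeat. APC knockdown should raise it. If TGFβ brightens everything but the ratio stalls or drops, I'll say "accumulation without nuclear enrichment". Since other labs' findings vary, I'll check AXIN2 in our own cells at equal serum.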